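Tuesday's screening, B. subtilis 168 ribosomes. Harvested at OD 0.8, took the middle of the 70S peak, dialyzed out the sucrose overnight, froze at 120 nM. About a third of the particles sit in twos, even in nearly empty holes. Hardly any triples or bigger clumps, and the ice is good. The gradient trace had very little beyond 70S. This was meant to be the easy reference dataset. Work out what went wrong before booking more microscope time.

My best bet is Hpf-mediated 100S dimers, since pairs without clumps in sparse holes argue against crowding or aggregation. Hpf is present even in exponential growth and is itself a dimer, so a ribosome carrying it can probably sediment at 70S and catch a partner later. That would explain the clean trace.

First, I'll classify Tuesday's pairs in a roughly 700 Å box, picking by hand because automated picks center poorly on dimers. A consistent 30S to 30S contact would support Hpf. Random contacts would send me to check the dialysis buffer, aiming for 10 mM magnesium and 100 mM salt. I'll also rerun leftover sample on a gradient, looking for a new 100S peak.

Next prep, I'll use an hpf (yvyD) deletion. Harvesting at OD 0.3 to 0.4 from an exponential starter and chilling fast may only reduce pairing, and swapping dialysis for a desalting column won't remove bound Hpf. I'll check by negative stain before booking. Failing that, the existing singles should be usable, as should the pairs with a mask on one ribosome.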